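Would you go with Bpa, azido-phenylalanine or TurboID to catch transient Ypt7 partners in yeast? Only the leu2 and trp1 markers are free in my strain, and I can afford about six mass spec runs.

I'd go with TurboID. It accumulates label from brief encounters, needs only one marker, and is the most likely to give a useful list from six runs. Its limitation is that it reports neighbours as well as direct binders.

- Fuse TurboID to the N terminus of Ypt7 with a flexible linker, because the C terminus must be prenylated. Use the native promoter on a centromeric LEU2 or TRP1 plasmid, and check that the fusion rescues the fragmented vacuoles of a ypt7 deletion.
- Spend the runs on three biological replicates of the bait and three of a control at similar expression. I'd use TurboID on the cytosolic face of the vacuole, for example on the Vph1 C terminus, since free TurboID makes ordinary membrane neighbours look specific.
- Start with 100 to 200 mL of log-phase culture per sample and 50 µM biotin. Compare 30 minutes, one hour and three hours by streptavidin blot, and take the shortest time that labels clearly.
- Lyse under denaturing conditions, capture on streptavidin, wash harshly and digest on the beads. Expect strong backgrounds from naturally biotinylated proteins such as Acc1, Pyc1, Pyc2 and Arc1.

Before paying for any runs, confirm by blot that a tagged known partner, such as Vps39 or Vps41, is enriched over the control. If enrichment is weak, try the GTP-locked Q68L mutant, which favours effectors but can perturb trafficking.

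Bpa is better when you need proof of direct contact or want to map a binding surface. It would use both your markers, one for the synthetase/tRNA plasmid and one for amber Ypt7, and you would need to screen perhaps ten sites around the switch regions. Yields are low, so I'd save it for validating your best hits by western blot, using 1 mM Bpa and 365 nm light. If you build those constructs in pESC-LEU, first delete the leucine tRNA gene upstream of LEU2, which can reduce Bpa incorporation, and check other multicopy LEU2 vectors for the same gene.

Azido-phenylalanine is mainly worth trying where Bpa proves too bulky, as it can be reduced in cells and generally needs more damaging UV.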